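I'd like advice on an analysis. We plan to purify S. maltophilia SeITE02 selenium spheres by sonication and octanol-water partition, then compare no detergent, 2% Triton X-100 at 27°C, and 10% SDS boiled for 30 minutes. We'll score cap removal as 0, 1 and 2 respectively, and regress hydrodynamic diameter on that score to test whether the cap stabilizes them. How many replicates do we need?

Before counting replicates, consider that your score puts two chemically different treatments on a single scale of damage. Different reagents can disturb different parts of a coating, and its function may depend more on which parts than on how much. Replication cannot repair that axis.

If your middle group has the largest diameter, the slope could be almost flat, and you would conclude that the cap does nothing for stability.

That is a real possibility. Triton removes less of the lipid-rich cap, but can aggregate the particles more than boiling SDS. For your very strain, SDS can give either no significant diameter change or stepwise growth as cap is lost. The cause is unknown and results across labs are mixed, so determine your own pattern.

Use three independent batches, each split among all treatments and measured in triplicate. Add SDS portions with 0 and 10 minutes of boiling, keeping purification and washing constant, and analyse treatments as categories. Replace the score with measured lipid, protein and carbohydrate per dry milligram, calculating each fraction removed as 1 − treated/untreated. Then analyse diameter, polydispersity and zeta potential as separate outcomes, confirming aggregates by electron microscopy.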